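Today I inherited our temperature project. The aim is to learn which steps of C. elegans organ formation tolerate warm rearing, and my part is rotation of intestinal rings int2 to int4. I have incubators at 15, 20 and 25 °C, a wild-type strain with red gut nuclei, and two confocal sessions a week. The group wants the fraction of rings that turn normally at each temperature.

The usual shortcut would be to count dorsal/ventral nuclear pairs, but nuclei can reach those positions while their cells stay left and right. That can make the almost complete failure in netrin mutants look minor. I don't know how large the error is under temperature stress, and I could wrongly conclude that rotation is robust. I need cell outlines at every temperature.

First I'll get a strain with intestinal membranes in one colour and all membranes in another. The standard imaging window is about 395–440 minutes, after rotation begins near 340 and before movement interferes. Temperature changes developmental speed, so I'll establish the equivalent window for each condition and match embryos by stage.

I'll reslice each confocal stack transversely, locating my rings between the four-cell int1 and int5 beside the germ cells. The ventral neurons and the hypodermis between the dorsal muscle quadrants will give me the midline.

The deciding observation is where the two cells meet. If both boundaries have moved the same way around the gut, with one cell now roughly centred on top and one underneath, the ring has rotated. If they remain near the midlines, it hasn't. A single wandering edge won't count. Any second ring with three or four cells goes down separately as failed intercalation.

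A backward turn also leaves one cell on top, so I'll image about every eight minutes from before rotation and follow the right cell. It should travel dorsally, clockwise as seen from the anterior.

I'll compare each ring with its 20 °C counterpart, allowing for some unfinished controls. An unc-40 strain will test my scoring, since int3 and int4 should almost always fail. Noting nuclear positions alongside the boundary calls will show me how far the two disagree here.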